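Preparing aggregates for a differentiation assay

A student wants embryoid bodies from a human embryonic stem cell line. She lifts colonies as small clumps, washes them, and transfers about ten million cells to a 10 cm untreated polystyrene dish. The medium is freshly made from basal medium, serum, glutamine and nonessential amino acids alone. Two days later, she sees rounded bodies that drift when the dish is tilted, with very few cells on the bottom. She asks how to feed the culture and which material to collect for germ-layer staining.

Untreated polystyrene does not always keep these cells in suspension. When they are seeded sparsely in fibroblast-conditioned medium with continuous 10 µM Y-27632, they attach and self-renew mostly as separate cells. Inhibiting ROCK weakens their myosin II-dependent junctions and also permits attachment. Someone who collected only the medium from such a dish would leave most of the culture behind.

This student's medium contains no ROCK inhibitor, so that cause is absent. It is also unconditioned, and the cells are plentiful. These are the ordinary conditions for making embryoid bodies, and the drifting aggregates are the right material to collect.

She should proceed as usual. About every two days, she transfers the suspension to a conical tube with a wide-bore pipette and lets the aggregates settle. She then removes the spent medium, resuspends them gently in fresh medium and returns them to an untreated dish. At the planned endpoint, commonly after one to two weeks, she collects them in the same way, fixes them and stains for markers of ectoderm, mesoderm and endoderm.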